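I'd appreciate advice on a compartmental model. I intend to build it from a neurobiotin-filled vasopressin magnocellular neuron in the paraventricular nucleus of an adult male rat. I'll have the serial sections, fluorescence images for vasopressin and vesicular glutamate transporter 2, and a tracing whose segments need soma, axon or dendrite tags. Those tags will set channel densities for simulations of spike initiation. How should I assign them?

Assign tags only after following each process over its full course. A well-filled cell of this kind has around two to four axon-like origins on its soma or proximal dendrites. Choosing one axon would silently give the others dendritic channels.

Work through adjacent sections at 100×. Tag fibers that sweep past the fornix and bend ventromedially toward the pituitary as main axons, allowing for two. Attach their collaterals at the actual branch points. Create a separate tag for independently arising processes that hold their diameter over a long distance, form extensive thin beaded arbors, or carry the glutamate transporter. Give other short, finely beaded processes an "ambiguous" tag, and reserve "dendrite" for ordinary dendrites.

Tabulate origins and branch points by tag, with and without the ambiguous group. Mark links across gaps as inferred, exclude them from the origin count, and record how far the fill extends.

Whether the additional processes are real axons is still open, so run the model with axonal and then dendritic properties on them. Do likewise for the ambiguous group, and report which spike initiation results hold under every assignment.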